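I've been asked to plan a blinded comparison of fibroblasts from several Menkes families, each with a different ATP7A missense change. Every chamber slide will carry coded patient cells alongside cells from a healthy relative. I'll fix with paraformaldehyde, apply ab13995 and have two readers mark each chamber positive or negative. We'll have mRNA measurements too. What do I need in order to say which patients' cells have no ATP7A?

I need lysates as well as slides. Both readers could correctly mark a chamber negative while its cells hold a normal amount of ATP7A, because some missense variants fail to stain yet look normal on a Western. Blinding won't catch that. Nor will the mRNA figures, as a full amount of transcript doesn't guarantee protein.

So I'll blot every negative line, with the healthy relative and an ATP7A-deleted line in neighbouring lanes. A normal band rules out protein loss. Until a line has been blotted, I'll write "not detected by staining, protein level unknown".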